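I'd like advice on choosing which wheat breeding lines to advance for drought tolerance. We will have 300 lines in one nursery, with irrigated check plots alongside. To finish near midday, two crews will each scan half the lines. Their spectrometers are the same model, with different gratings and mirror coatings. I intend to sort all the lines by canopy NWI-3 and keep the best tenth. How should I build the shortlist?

Your ranking needs both crews on one scale first. Configurations differing in mirrors and grating give offset NWI-3 in wheat, so a single sort could favor lines for the instrument that scanned them. Don't rely on white referencing to prevent this. The effect has only been noted in passing, so you must find its size and direction yourself.

Have the crews scan a shared set of droughted and irrigated plots simultaneously, each with its normal panel, height, field of view and processing. Calculate (R970 − R880)/(R970 + R880) and examine the plot-by-plot differences, since correlation can hide an offset. Compare them with the gaps between lines that would decide selection.

If they are negligible, sort everything together. If they are systematic and matter, try adjusting one crew's values by the mean difference, or by a fitted line if it varies with the index. Verify on other plots, preferably another day, and allow for the remaining error near your selection boundary. If the differences are large and erratic, or you can't get shared readings, select within each crew's half.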